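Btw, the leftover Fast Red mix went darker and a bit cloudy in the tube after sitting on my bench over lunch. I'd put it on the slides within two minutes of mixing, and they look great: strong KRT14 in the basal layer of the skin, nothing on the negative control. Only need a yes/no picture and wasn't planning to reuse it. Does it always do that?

Yes, that's normal. Once the two components are mixed, Fast Red starts to break down and form a precipitate, so leftovers darken and turn cloudy on the bench, especially in the light. That's why you're meant to use it within about five minutes, which you did. Strong basal KRT14 with a clean negative control is just what you should see, so you have your yes. Put the leftovers in the chemical waste and take your picture.

If you haven't mounted the slides yet, keep them out of alcohol, which dissolves the red product. Dry them at 60°C for about 15 minutes and use a compatible mountant such as EcoMount.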